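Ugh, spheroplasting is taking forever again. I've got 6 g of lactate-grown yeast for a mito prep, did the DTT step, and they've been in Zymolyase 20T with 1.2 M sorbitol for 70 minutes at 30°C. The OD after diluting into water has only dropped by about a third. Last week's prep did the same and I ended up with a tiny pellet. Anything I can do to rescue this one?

Yes, it's probably rescuable, and my bet is too little active enzyme. Spin the cells at about 2,000 g for 5 minutes and resuspend in 40 mL of fresh 1.2 M sorbitol, 20 mM potassium phosphate, pH 7.4. Add 30 mg of freshly dissolved Zymolyase 20T (5 mg per gram), preferably from a different bottle, or about 6 mg of 100T. Shake gently at 30°C and check every 15 minutes. You want the OD in water down to roughly 10 to 20% of the same dilution in sorbitol.

While that spins, put a drop under the microscope and add water. Spheroplasts swell and burst into ghosts, whereas undigested cells stay oval and refractile. If most burst, the OD is misleading you and you can homogenise now. Check the old supernatant's pH too, since a dense suspension can acidify the buffer and slow the enzyme.

If little has changed after 30 minutes, suspect the DTT step. Provided the cells are still mostly intact, repeat it for 15 minutes at 30°C with fresh 10 mM DTT in 100 mM Tris sulfate, pH 9.4, including 1.2 M sorbitol this time. Wash and digest again.

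If that fails, wash in cold sorbitol buffer and Dounce with 15 to 20 strokes in ice-cold homogenisation buffer containing 0.6 M sorbitol and 1 mM PMSF. Rehomogenise the 1,500 g pellet and pool the supernatants before your clearing and 12,000 g spins, because that first pellet is probably where last week's yield went. Glass beads will break what remains, which is fine for westerns, but keep that material separate if you need intact mitochondria for import or protease protection.

Two slow preps running make the enzyme stock suspect, so test it against a new bottle on a small aliquot before the next one. Make the DTT fresh and harvest at around OD 1 to 1.5, since lactate-grown cells have tough walls that get tougher towards stationary phase.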